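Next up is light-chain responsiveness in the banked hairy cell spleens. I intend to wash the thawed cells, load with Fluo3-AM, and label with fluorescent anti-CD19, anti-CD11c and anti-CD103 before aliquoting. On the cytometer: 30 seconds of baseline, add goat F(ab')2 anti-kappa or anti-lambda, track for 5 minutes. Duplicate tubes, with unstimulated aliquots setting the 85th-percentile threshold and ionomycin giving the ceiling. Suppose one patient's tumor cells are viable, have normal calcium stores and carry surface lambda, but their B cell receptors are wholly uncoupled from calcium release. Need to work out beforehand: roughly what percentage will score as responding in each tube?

The main thing to work through is what your threshold does to cells that do nothing. Setting it at the 85th percentile of unstimulated fluorescence puts 15% of resting cells above it by definition. Any tube whose distribution stays unchanged will therefore score about 15%, assuming you compare equivalent time windows. Anti-kappa has no target on this tumor, and anti-lambda will bind but cannot release calcium. The F(ab')2 format also avoids engaging Fc receptors.

One possible complication is that the identifying antibodies, particularly anti-CD19, could trigger a flux themselves. To change the result, that signal would have to differ between the stimulated and unstimulated tubes. You label before aliquoting, so all tubes share the exposure, and these antibodies are unlikely to produce much sustained signalling without further cross-linking. Any steady elevation would be absorbed into the threshold, and your 30-second baseline would show a substantial drift between tubes.

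Residual normal B cells could also respond to either light-chain reagent. They would need to make up several percent of the gated events to matter, which is unlikely when you require CD19, CD11c and CD103 together.

For this patient, expect roughly 15% in the unstimulated tube, 15% with anti-kappa and 15% with anti-lambda, give or take a few points, with flat traces apart from any brief disturbance on addition. Ionomycin bypasses the receptor and should put most cells above threshold, roughly 90% or more if loading is good. After background subtraction, both light-chain responses will be about zero, so a raw 15% with anti-lambda should be read as no response, and not as a responsive subclone.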